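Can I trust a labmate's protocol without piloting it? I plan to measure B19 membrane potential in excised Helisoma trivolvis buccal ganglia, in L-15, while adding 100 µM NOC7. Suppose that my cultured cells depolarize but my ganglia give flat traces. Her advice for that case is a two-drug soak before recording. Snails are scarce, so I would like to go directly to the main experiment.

Yes, you can skip the pilot, provided that she means 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours. Your cell, medium, dose and readout are exactly those for which this works.

The ganglion makes nitric oxide itself, and the activity of its synthase hides the depolarization that NOC7 produces in isolated B19. Those drugs inhibit the enzyme. Give the same 100 µM NOC7 afterward and you should get about 3 mV, much like the early response in a dish. Hunting for opposing synapses with cadmium would spend your snails badly, because cadmium cuts the donor response even in a lone neuron.

What you cannot take on trust is an explanation. It is unproven that native NO has already pushed B19 to its limit, and recovery leaves room for an NO-dependent inhibitory circuit.

Go straight to the main experiment with the soak, and make its control group ganglia held equally long in vehicle, so that time and solvent get no credit for the recovery.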